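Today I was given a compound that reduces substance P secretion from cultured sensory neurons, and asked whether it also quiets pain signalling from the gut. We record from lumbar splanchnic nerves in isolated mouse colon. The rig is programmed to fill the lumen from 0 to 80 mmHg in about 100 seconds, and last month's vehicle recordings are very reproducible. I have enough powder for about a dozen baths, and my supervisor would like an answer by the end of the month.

Before I spend any powder, I need a stimulus that recruits the peptide. Our quick fill evokes firing with no detectable substance P contribution, so even a good release inhibitor could look inactive. Prolonged distension to high pressure brings out a component worth about a third of the response.

I will add atropine and nifedipine, 10 µM each, and slow the pump to 1 mL/h. Two mild ramps to 40 mmHg will establish stability. Separate colons will then receive compound, vehicle or 10 µM aprepitant, starting before and continuing through a single ramp to 120 mmHg. Pilot runs will let me fix a rate that takes about 10 minutes.

At each pressure I will calculate 100 × (firing − resting firing) / (peak increase in the second mild ramp), then compare curve areas and check that compliance is unchanged.

The evidence for this approach is limited, so the aprepitant group matters. If blocking NK1 receptors does not lower firing on my rig, a negative result for the compound tells me nothing.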